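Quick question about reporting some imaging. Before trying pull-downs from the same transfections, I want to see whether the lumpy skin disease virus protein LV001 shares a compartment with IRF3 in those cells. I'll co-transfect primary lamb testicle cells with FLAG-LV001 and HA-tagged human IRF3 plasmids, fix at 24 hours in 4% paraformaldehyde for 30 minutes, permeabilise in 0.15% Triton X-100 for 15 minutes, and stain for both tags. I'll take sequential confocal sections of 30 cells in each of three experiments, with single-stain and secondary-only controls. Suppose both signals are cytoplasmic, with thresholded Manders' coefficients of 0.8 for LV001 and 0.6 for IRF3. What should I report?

Both proteins are tagged and expressed from plasmids, so I'd first ask whether that could put them somewhere they wouldn't normally be. It could, and that would matter if you were describing native LV001 and sheep IRF3 during infection. But you want to know where the proteins are in the transfections you'll use for pull-downs. The tagged, overexpressed versions are exactly what will go into those lysates, so they're the right things to image. Cytoplasmic IRF3 is also what I'd expect in unstimulated cells.

The method suits the question. Sequential acquisition and single stains take care of bleed-through, the secondary-only samples define nonspecific background, and three experiments let you judge reproducibility.

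I'd write: "In co-transfected primary lamb testicle cells at 24 hours, FLAG-LV001 and HA-tagged human IRF3 were both cytoplasmic and showed substantial overlap, with thresholded Manders' coefficients of 0.8 for LV001 and 0.6 for IRF3 (30 cells in each of three independent experiments)."

In the legend, explain that about 80% of the above-threshold LV001 signal lies in IRF3-positive pixels, and about 60% of the IRF3 signal lies in LV001-positive pixels. Give your thresholding method and the spread of the three experiment means, and show representative single channels with a merge and scale bar.

So yes, they share a compartment in these cells. Go ahead with the pull-downs, which will address whether they physically associate.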